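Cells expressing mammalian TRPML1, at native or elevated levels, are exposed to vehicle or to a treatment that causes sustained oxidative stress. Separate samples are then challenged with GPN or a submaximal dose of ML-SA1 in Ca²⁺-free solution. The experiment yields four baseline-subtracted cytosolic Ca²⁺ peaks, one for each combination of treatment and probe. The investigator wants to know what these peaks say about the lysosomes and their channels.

Let G and A be the treated-to-vehicle ratios for GPN and agonist. GPN bypasses TRPML1, so G roughly tracks content and hence driving force. Agonist-evoked flux is proportional to channel number × open probability × driving force. With channel number and clearance unchanged, A ≈ P × G, where P is the fold change in open probability. Channel number cancels, so overexpression need not make A follow G.

Oxidants raise P, and the resulting leak lowers G. If P were 2 and G were 0.7, A would be about 1.4. Thus G < 1 < A suggests tonically active channels whose sensitization outweighs partial depletion.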